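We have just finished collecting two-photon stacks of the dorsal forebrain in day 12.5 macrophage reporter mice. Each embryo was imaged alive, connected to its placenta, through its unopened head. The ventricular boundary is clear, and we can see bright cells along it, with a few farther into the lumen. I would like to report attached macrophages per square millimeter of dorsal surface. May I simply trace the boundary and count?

Yes, go ahead. Counts of these cells go wrong when tissue is sectioned and stained, because macrophages on the exposed lining are easily lost or moved. For histology, I would have you protect thick slices with a second layer of agarose. Your images come from living embryos with closed ventricles, so that processing never happened and there is nothing to correct.

Trace the boundary through each stack and calculate its area in three dimensions, since a flat projection understates a curved surface. Restrict the region to depths where cell bodies remain clearly visible. Decide beforehand what counts as contact, then mark each luminal cell touching the boundary once. Keep separate tallies for cells free in the lumen and cells inside the wall.

Divide the attached count by the traced area to get one density per embryo, and summarize across embryos. Record staging carefully, as density drops considerably by day 13.5. Describe the result as applying to the superficial dorsal region you imaged, because two-photon microscopy does not reach the deeper lining.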